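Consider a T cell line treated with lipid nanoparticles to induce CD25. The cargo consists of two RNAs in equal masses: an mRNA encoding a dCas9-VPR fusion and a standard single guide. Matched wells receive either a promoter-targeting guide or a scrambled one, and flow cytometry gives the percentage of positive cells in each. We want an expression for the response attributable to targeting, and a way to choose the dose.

The usual approach doses the mixture as a whole, which fails when separately supplied MS2-p65-HSF1 is in excess and activates promoters without targeting. Here the activator is fused to dCas9 and that component is absent, so the usual approach holds.

Let B be the percentage positive from basal expression, delivery and untargeted protein. Scrambled wells measure B. Targeting adds an increment S, giving P = B + S. Therefore S = P − B.

Keep the equal-mass mixture, vary total RNA, and choose the lowest dose giving nearly maximal S with good viability.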